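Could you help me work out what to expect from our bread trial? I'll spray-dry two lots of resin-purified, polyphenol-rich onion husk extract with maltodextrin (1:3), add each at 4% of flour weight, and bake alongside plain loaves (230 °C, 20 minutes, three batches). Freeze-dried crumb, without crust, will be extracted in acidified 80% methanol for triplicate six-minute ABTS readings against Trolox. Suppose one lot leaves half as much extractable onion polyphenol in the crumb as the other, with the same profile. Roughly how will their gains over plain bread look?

Let's write each gain as enriched crumb minus plain crumb and see what survives the subtraction. The flour's own antioxidants and ordinary baking products largely cancel. Maltodextrin doesn't, because the plain loaf has none. Any activity from it or its browning products would add equally to both gains and pull their ratio towards one.

How large would that need to be? If the onion contributions are two units and one, we need a whole unit from the carrier to bring the ratio down to 1.5. Per 100 g of flour, we are adding 1 g of purified extract and 3 g of maltodextrin. If roughly 2–5 mg of quercetin-type polyphenols remain extractable per gram of dry crumb, we get something like 15–50 µmol Trolox equivalents per gram, against roughly 1–3 for plain white crumb. Maltodextrin is a very poor scavenger and dissolves poorly in 80% methanol. The wet crumb also stays near 100 °C, and we discard the crust, where most browning occurs. Even if the carrier doubled the plain-bread background, it would shift our ratio only modestly.

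Next we check the calibration. Quercetin and its relatives keep reacting with ABTS after Trolox has finished, so six minutes gives us an operational value. But both lots have the same profile and reaction time, so that factor should largely cancel, provided we dilute them to similar, mid-range inhibition with matched solvent and acidity. Baking losses and binding to gluten or starch need no further correction, because our twofold difference already refers to what can be extracted from the baked crumb.

So we should expect both breads to read clearly above plain bread, with the weaker lot giving about half the gain of the stronger. For illustration, if plain crumb reads 2 and the stronger bread 32, the weaker should read about 17, giving gains of 30 and 15.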